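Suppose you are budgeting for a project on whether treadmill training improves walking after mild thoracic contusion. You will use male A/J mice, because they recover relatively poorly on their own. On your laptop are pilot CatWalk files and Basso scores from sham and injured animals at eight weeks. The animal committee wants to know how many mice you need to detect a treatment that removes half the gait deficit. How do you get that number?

Your answer depends most on what you call the deficit. Subtract the injured regularity index from a textbook 95%, and you will see a huge gap. But an uninjured A/J mouse may score only about 50%, with abnormal print position too. You would be budgeting to cure the strain's ordinary walk.

Build the calculation on girdle support, the percentage of analyzed time spent on just the forepaws or just the hindpaws. Keep four-paw support as your secondary outcome. Both can reveal redistributed weight when step order is already irregular.

Average three or more unbroken crossings per mouse, and measure the gap between your own shams and injured animals, whichever way it runs. See that it survives speed adjustment and fits the Basso scores.

Now take 16 × (SD/difference)² mice per group, for 80% power at two-sided α = 0.05. Your difference is half the injury gap, which quadruples the number needed. The case for girdle support comes from one laboratory, so let your pilot confirm it before you submit.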